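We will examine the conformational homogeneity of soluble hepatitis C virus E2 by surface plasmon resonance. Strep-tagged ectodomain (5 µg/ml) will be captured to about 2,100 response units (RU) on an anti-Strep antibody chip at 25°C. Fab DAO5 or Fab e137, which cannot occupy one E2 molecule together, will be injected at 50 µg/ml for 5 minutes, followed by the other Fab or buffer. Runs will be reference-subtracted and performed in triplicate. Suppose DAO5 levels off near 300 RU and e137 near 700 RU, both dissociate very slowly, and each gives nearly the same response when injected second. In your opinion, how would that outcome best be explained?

The natural reading is that the soluble E2 contains at least two conformational populations, one recognized by DAO5 and the other by e137. Since the Fabs cannot share a molecule, their additive responses must come from different molecules.

Incomplete saturation could undo this if the second Fab were simply binding E2 that the first had not yet reached. However, each Fab is supplied at roughly 1 µM, reaches a plateau and dissociates very slowly, so its available sites should be essentially full. More decisively, with one shared pool, e137 would take up sites DAO5 needs and substantially reduce its later response. Instead, each Fab gives nearly its full response in either order, so leftover sites do not explain the result.

The preparation is therefore best described as conformationally heterogeneous, with populations that do not appreciably interconvert over the minutes of the experiment at 25°C. Because the Fabs have similar masses, the DAO5-reactive and e137-reactive forms occur at roughly 3:7 among the molecules that bind.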